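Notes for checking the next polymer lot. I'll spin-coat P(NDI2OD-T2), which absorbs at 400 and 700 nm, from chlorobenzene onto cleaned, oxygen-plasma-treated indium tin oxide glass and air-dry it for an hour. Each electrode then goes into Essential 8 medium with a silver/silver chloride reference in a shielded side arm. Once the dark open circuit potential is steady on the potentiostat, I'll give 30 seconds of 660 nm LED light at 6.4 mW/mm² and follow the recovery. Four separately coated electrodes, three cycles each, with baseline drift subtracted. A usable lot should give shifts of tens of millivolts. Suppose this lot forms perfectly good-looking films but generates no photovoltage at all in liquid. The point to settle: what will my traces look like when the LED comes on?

An open circuit measurement follows the potential of the working electrode against the reference with essentially no current drawn. In a good film, 660 nm light excites the polymer's long-wavelength band, some excitations separate into charges, and charge accumulating at the interfaces shifts the potential. The shift then relaxes in the dark. Absorption alone is not enough, so a film can have the right colour and finish and still give nothing.

Could the ITO underneath supply a signal of its own and let a dead lot pass? Its band gap is roughly 3.5 to 4 eV, while a 660 nm photon carries only about 1.9 eV, well short of what is needed to excite carriers across it. ITO is also so heavily doped that it behaves almost as a metal, and any weak response from defect states should be far below tens of millivolts. It cannot plausibly imitate a working film under this LED.

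The reference is shielded, so light will not shift its potential. The film will still absorb and warm slightly, by a few degrees at most over 30 seconds, which I would roughly expect to produce a slow wander of no more than a millivolt or two. That is also well below the pass level.

The traces will therefore be essentially flat after drift subtraction. When the LED comes on, the potential will stay at its dark baseline apart from noise and perhaps that slight wander. There will be no rise or fall of tens of millivolts during the 30 seconds and no corresponding recovery after switch-off. This should hold for all three cycles on all four electrodes, and I will correctly record the lot as unusable.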